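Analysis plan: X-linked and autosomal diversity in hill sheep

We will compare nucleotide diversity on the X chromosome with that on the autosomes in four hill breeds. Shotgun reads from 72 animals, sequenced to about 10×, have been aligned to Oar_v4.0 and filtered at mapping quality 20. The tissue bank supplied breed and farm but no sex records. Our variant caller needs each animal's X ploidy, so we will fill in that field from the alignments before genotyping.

The usual approach compares X with autosomal coverage and applies human cutoffs, above 0.80 for females and below 0.60 for males. On Oar_v4.0, however, expect ewes near 0.74 and rams near 0.42, even at good depth. Typical ewes would go unassigned, and dropping them or treating them as haploid would compromise our X diversity estimates.

We will therefore set ploidy as follows.

1. We will calculate mapped reads per base for each chromosome and divide the X value by each autosomal value. The mean of these 26 ratios is Rx, and SE is their standard deviation divided by √26.
2. We will plot all Rx values, confirm two modes and locate them by k-means with k = 2.
3. We will place two cutoffs within the observed gap, starting with diploid X for Rx − 1.96 × SE > 0.65 and haploid X for Rx + 1.96 × SE < 0.50. Other animals will remain unassigned.

These starting values lack independent validation, so we will request farm records to check a subset before genotyping.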